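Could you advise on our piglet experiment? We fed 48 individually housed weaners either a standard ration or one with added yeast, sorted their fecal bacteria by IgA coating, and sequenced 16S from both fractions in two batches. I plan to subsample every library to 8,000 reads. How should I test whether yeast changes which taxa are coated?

Before subsampling, calculate each piglet's rel_depth = log2(IgA+ reads / IgA− reads) from raw totals. Coating scores such as the IgA Index can retain a trace of that imbalance even at 8,000 reads apiece, and it could pass for a yeast effect. Its typical size is unknown, so plot it by ration and test it by PERMANOVA on Euclidean distances between score profiles. Fit index ~ ration + rel_depth + batch per taxon, reporting estimates with and without rel_depth. If the rations scarcely overlap in imbalance, resequence to comparable depths.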